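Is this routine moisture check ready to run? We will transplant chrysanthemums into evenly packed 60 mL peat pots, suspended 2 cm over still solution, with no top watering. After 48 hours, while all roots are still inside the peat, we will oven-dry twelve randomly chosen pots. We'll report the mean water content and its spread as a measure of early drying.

An absorbent material so close to liquid makes me look for anything that could bridge the space, since wet strands can cling together and draw water up between them. In established chrysanthemums, as few as three bundled roots across such a gap can hold peat above 70% water by volume while unconnected pots dry. One mean would then conceal two very different conditions.

That requires roots reaching the solution, however, and yours will not have left the peat. Every pot will be unconnected, so a random sample and a single mean suit the question. Go ahead as planned, calculating percent water as 100 × grams lost on drying / 60.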